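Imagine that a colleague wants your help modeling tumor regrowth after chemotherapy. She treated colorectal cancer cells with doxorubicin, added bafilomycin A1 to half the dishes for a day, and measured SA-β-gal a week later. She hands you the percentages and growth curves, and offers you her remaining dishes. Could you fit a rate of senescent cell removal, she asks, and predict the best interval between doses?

Fit those percentages and you may model removal that never happened. Bafilomycin can silence this lysosomal stain for a week while the cells sit there, still enlarged. So rebuild your input with no requirement for blue color. Count large, p21-positive cells that incorporate no EdU over 24 hours, and back that up by counting cells with DNA content above 4C. Use numbers per dish. The evidence is largely from one line, so check your score against staining in her chemotherapy-only dishes. Fit a removal rate only if those cells actually decline.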